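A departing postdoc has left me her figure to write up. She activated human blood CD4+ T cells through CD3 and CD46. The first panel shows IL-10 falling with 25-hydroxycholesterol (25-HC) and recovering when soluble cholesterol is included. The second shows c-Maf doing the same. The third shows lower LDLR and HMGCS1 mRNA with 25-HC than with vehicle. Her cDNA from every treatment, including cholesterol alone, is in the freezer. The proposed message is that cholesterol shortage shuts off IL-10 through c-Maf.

The qPCR panel leaves out the rescued cells. It shows that 25-HC imposed a block, but the message requires that block to persist after cholesterol is added. I might expect two sterols to repress SREBP-2 targets at least as strongly as one. In activated T cells, however, soluble cholesterol can bring those transcripts back, so she may have removed the inhibition altogether.

My first and most important job is to thaw the cDNA. I will run vehicle, 25-HC, cholesterol and the pair together for each donor, adding FDFT1 and DHCR7 to her two genes. Target Ct minus reference Ct gives me ΔCt, and I will plot 2^(−ΔCt) divided by the matching vehicle value.

Should the genes remain low in the rescued sample, cholesterol is probably getting around the block. Should they rebound, I have three explanations that this figure cannot separate: the cells used the supplied cholesterol, they began synthesis again, or the 25-HC was neutralised. My legend would become "Cholesterol counteracts 25-HC, and IL-10 tracks expression of the biosynthesis pathway." Either way, c-Maf is only a candidate mediator, since nobody has manipulated it.

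Then I want evidence that does not involve the oxysterol. I will try atorvastatin doses on either side of 5 µM, each with or without 250 µM mevalonate. If mevalonate repairs a loss of IL-10, the case for pathway activity grows. It would be a poor test against 25-HC, which turns down enzymes beyond mevalonate as well.

To cover the branches, I will see whether prenyltransferase inhibitors act like the statin and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol undoes its effect. I also need an actual cholesterol measurement before writing "shortage", though a steady total could conceal a local change.

I will leave flux as a hypothesis for isotope tracing, and leave room for a contribution from serum lipids. Since the reason for the rebound is unknown, I will recheck the genes if my cholesterol preparation or culture time differs from hers.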